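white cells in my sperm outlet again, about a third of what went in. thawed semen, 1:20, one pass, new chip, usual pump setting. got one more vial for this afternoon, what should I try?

My best bets are crowding or, if unwashed, viscous semen, so try 1:50, filter through a 40 µm strainer, and rerun the sperm fraction, accepting some sperm loss. If the semen drips in threads over 2 cm, plan on four passes, counting white cells after each. In spirals, viscous semen can push them into the sperm outlet despite dilution, possibly through gel that early passes clear. Before thawing, check these:

1. The outlet split may be off. Clear bubbles, match tubing lengths and heights, and compare outlet volumes with your usual ones.
2. The new chip may focus at a different rate. Run 10 µm beads at your usual setting and 10 and 20% either side, then use whichever best clears the sperm outlet.

If beads in buffer separate cleanly at the usual setting, suspect crowding, viscous semen or thaw-damaged white cells, which focus poorly. Test a quarter of the vial first, collecting once flow steadies. If carryover persists, prewash the rest, or use CD45 magnetic beads or a 40/80% density gradient.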